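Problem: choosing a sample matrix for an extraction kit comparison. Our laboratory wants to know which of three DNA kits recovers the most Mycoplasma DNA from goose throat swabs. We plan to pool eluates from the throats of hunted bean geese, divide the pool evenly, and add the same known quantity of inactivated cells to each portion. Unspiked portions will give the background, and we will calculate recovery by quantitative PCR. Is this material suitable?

Yes. Throat swabs cause trouble when the aim is to find natural carriers. In healthy-looking bean and white-fronted geese shot by hunters, they miss nearly every carrier that a cloacal swab reveals. Here, however, you add the target by hand, so each portion contains a known amount whatever the donor birds carried, and no carriage rate is being estimated. Run extraction blanks, subtract the unspiked background, and divide the amount recovered by the amount added. Keep the throat material and rank the three kits by recovery.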